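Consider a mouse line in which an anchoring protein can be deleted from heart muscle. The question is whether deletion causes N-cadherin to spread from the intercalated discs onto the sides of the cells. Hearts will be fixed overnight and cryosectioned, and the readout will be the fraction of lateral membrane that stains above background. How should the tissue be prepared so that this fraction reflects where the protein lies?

A hasty result could report bare lateral membranes when their N-cadherin was merely too faint to detect. The remedy follows from how a pixel comes to be counted.

Suppose that a pixel is positive when it exceeds local background by three times the background noise. Call its excess signal divided by that noise R. If preparation reduces R by a factor of k, only pixels that would otherwise have exceeded 3k still pass. Bright discs may survive while weak lateral staining disappears. Raising the display gain cannot help, because it scales signal and noise together.

Now consider what sets k. For mouse heart left overnight in 3% glyoxal, the 0.8% acetic acid common in brain and cell recipes makes k severalfold for one N-cadherin antibody, and possibly for others. Adding 20% ethanol lowers R by just 10–30%. Omitting acid therefore matters most.

The dilution is 100 mL × 3/40, or 7.5 mL of 40% glyoxal, plus 92.5 mL of PBS. Perfuse mutants and controls, and fix both overnight at 4 °C in this solution alone.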